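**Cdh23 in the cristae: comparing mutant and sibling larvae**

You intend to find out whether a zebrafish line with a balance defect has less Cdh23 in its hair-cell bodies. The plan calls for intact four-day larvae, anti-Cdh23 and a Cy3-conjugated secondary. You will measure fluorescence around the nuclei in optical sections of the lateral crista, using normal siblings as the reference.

**Problem:** This stain lights up bundles, so it looks successful, but even normal cell bodies fall below its detection limit. With a blank reference, no loss can show.

**Fix:** Follow the primary with biotinylated secondary (1:250, overnight, 4°C), avidin-biotin-peroxidase complex (25 minutes) and fluorescent tyramide (1:50, 20 minutes), washing between reagents. Together these reveal the cell-body pool. Other antigens first need both detection methods compared in wild type, with target-deficient and no-primary controls. For Cdh23, switch now, develop mutants and siblings identically, and score the cell bodies on their own.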